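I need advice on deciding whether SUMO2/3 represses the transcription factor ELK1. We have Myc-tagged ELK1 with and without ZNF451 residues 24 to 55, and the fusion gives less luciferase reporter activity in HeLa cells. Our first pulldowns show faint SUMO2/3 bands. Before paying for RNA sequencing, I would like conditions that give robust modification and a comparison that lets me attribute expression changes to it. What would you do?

Your sequencing comparison needs a large difference in modification, and two choices protect that difference.

First, keep MG132 out of the cultures. It looks like a remedy for faint bands, yet it can decrease modification by this module. The likely, unproven reason is that SUMO2/3 accumulates on other proteins, leaving less free.

Second, build a control with both SUMO-interacting motifs mutated. A single mutant may still modify and repress its target in cells, concealing the effect you want to find.

Then validate the samples as follows.

1. Express the fusion, double mutant, unfused ELK1 and a noncleavable linear ELK1-SUMO2 standard, all Myc-tagged, for 24 to 48 hours.
2. Expose a parallel fusion well to the SUMO E1 inhibitor ML792 at 5 µM for four hours. Real conjugates should disappear.
3. Lyse in cold Tris-buffered saline with 1% Triton X-100, 0.1% SDS, 5 mM EDTA, protease inhibitors and 20 mM N-ethylmaleimide.
4. Immunoprecipitate through Myc and blot for Myc and SUMO2/3, because whole lysates can obscure modification.
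5. Calculate R = SUMO2/3 signal / Myc signal. Sample R divided by standard R approximates the modified fraction, but overstates it when molecules carry several SUMOs.

The MG132 advice rests on limited evidence, other labs' experience is mixed, and a target that undergoes SUMO-dependent degradation could accumulate with the drug. Check yours separately using vehicle, MG132 (20 µM, four hours), cycloheximide (30 µg/mL, started 30 minutes earlier) and the combination. Measure R, total fusion, ubiquitin conjugates and free SUMO2/3, choosing a gel that retains small proteins. Suspect depletion if R and free SUMO decline while total fusion holds, and examine the pellet or a hot SDS lysate to rule out insolubility.

Unless MG132 demonstrably helps, sequence untreated cells, with the intact fusion against the double mutant as your main contrast.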